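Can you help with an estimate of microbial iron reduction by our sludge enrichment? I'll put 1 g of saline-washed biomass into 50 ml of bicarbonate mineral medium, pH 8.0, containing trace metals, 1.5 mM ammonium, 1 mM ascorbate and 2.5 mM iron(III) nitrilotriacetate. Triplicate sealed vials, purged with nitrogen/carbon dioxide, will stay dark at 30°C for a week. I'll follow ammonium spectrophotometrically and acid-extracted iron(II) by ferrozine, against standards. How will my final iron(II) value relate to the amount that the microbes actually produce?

Each vial starts with 125 µmol of iron(III), held in solution by nitrilotriacetate, and ferrozine will count the iron(II) formed whatever supplied the electrons. Ammonium does not reduce it at a meaningful rate unaided at 30°C, and reduction by the chelator is mainly photochemical, so darkness takes care of that. Ascorbate is different. It readily reduces chelated iron(III), giving up two electrons per molecule, so your 50 µmol can produce 100 µmol of iron(II). That is 2 mM, or 80% of all the iron. Chelation and pH 8 may slow the reaction, but a week is ample for substantial reduction, and purging removes the oxygen that would otherwise consume the ascorbate.

Once formed, iron(II) can stay chelated, bind to biomass or precipitate as carbonate or phosphate. Acid extraction of the whole suspension should recover most of it, so those losses won't offset the chemical contribution. Any surviving ascorbate can also reduce more iron(III) during extraction and colour development, so even a time-zero sample may read high. Standards won't correct either effect.

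Ascorbate also takes substrate away from the microbes. If it reacts fully, only about 0.5 mM iron(III) remains, enough to oxidize roughly 0.17 mM ammonium to nitrogen gas. A change that small could be confused with uptake, sorption or release from 1 g of biomass, so ammonium won't reliably apportion the iron.

Your final value will probably greatly overestimate microbial production, and could approach 2 mM with no microbial activity at all. Omit the ascorbate and rely on the purge for anoxia, then run cell-free and killed-biomass controls and subtract the starting iron(II), including any carried in with the sludge. Use live minus killed as your estimate, with an ammonium-free live control if you want to attribute reduction to ammonium. Keeping ascorbate and subtracting a blank would leave a small difference between large numbers, in vials already short of iron(III).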